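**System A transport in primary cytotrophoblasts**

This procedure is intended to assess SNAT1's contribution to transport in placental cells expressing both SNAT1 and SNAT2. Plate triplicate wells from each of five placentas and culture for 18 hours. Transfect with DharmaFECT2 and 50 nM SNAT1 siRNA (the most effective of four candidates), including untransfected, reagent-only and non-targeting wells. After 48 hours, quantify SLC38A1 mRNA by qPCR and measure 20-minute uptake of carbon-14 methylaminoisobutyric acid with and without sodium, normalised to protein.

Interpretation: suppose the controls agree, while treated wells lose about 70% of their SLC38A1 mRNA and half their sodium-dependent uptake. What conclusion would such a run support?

Sodium-dependent uptake of methylaminoisobutyric acid measures system A activity, to which both SNAT1 and SNAT2 contribute. Agreement among untransfected, reagent-only and non-targeting wells shows that delivery itself has not appreciably changed that activity. The loss therefore follows the SNAT1-directed sequence.

One remaining risk is that this sequence also lowers SNAT2, which a non-targeting control would not reveal. To overturn the interpretation, that unintended effect would have to explain most of the lost uptake. The transporters are related, but their nucleotide sequences differ enough for selective silencing to be routine, and incidental seed-mediated repression is usually modest. With the intended transcript down by 70%, loss of SNAT1 is much the likelier cause. Measuring SLC38A2 in the existing cDNA, or using a second effective siRNA, would strengthen the assignment.

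A second consideration is that mRNA loss need not equal loss of transporter at the surface. If functional SNAT1 fell by the same 70%, its original share would be roughly 0.5 divided by 0.7, or about 70% of uptake. If protein persisted longer than its message, or SNAT2 rose in compensation, the share would be larger. If the protein were almost eliminated, it would be nearer half. These possibilities affect the exact fraction, but all leave SNAT1 with a substantial role.

Such a run would support the conclusion that SNAT1 is a major contributor to system A transport in these cultured cytotrophoblasts, accounting for roughly half or more under the assay conditions. The remaining uptake is consistent with residual SNAT1 together with SNAT2, although the experiment does not establish how it is divided between them.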